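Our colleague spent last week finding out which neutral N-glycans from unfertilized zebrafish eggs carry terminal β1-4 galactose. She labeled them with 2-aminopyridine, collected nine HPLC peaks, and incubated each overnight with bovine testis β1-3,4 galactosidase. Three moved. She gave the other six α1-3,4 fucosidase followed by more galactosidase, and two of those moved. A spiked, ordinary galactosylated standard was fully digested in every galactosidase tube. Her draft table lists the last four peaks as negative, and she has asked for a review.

Those four entries should read "resistant, unresolved." Zebrafish egg glycans can carry an extra galactose linked β1-4 to the galactose of Lewis x. This cap withstands the bovine enzyme and also prevents the fucosidase from removing the antenna's fucose. A fully capped glycan would sit through both of her treatments while carrying the very residue she wants. Her standard proves activity only on galactose attached to GlcNAc.

She should obtain LC-MS compositions for the four peaks and flag any hexoses beyond three core mannoses and one galactose per antenna. Extra mannose can give the same count, so MS/MS comes next. A Hex2HexNAc1dHex1 antenna fragment supports a cap, although it leaves the linkage open.

To settle that, she can use a β1-4-specific galactosidase shown to cleave a known Galβ1-4Gal glycan, then fucosidase, then galactosidase again, checking each mass loss. Authentic standards, or methylation analysis and NMR, are alternatives. A negative entry needs evidence that excludes the cap. Her five positives also need a linkage-specific digest, because the bovine enzyme cleaves β1-3 as well.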